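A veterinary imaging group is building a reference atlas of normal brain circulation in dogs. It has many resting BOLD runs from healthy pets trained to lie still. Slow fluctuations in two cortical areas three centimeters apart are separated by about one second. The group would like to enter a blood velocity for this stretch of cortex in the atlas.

Dividing distance by lag would give three centimeters per second, a speed at which nothing need be moving. To see why, write an area's signal as

y(t) ≈ s(t − a − r),

where s is a shared trigger, a its arrival time, and r the local hemodynamic response delay. Cross-correlation measures Δa + Δr. For a synchronous trigger, Δa vanishes but Δr remains. In healthy human cortex, Δr most likely dominates. That evidence is mixed across labs, so test it in dogs.

The model predicts that local network signals inherit the same r, which also explains why removing the global signal leaves lags. Filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and extract networks with spatial then temporal independent component analysis. Maximize corr[voxel(t+τ), reference(t)] within ±6 seconds, first against the gray matter mean and then against each network's time course. Keep peaks above roughly 0.3, checked against an autocorrelation-adjusted null. Center the maps, correlate overlapping voxels, and test Fisher-transformed correlations across dogs.

Agreement favors reporting probable response timing. Either way, lag alone cannot supply a velocity.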